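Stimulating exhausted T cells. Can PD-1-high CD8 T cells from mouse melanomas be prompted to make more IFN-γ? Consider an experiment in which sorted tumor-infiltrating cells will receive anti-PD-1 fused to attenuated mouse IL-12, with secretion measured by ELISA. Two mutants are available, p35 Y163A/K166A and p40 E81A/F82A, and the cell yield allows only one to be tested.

A flat result with the p35 fusion could be blamed on exhaustion when the construct may be at fault. That mutant binds isolated IL-12Rβ2 poorly but still binds cells, and anti-PD-1 adds essentially no potency, a failure established only on PD-1-positive reporters. The p40 mutant binds cells poorly, is strongly rescued on those reporters, and is also rescued on activated primary CD8 cells. Poor cell binders that still signal are likewise the first new designs to try. For this experiment, use p40 E81A/F82A, titrated to signaling doses beside its matched irrelevant-antibody fusion.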